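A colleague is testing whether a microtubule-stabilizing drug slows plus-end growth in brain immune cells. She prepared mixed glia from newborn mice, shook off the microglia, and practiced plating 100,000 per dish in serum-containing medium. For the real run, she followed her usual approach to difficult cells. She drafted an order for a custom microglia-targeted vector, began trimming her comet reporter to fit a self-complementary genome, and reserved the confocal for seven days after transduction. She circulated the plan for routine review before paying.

The drug comparison is sound, but the delivery plan spends time and money on resistance that these cultures need not show. Standard AAV-DJ expresses in them within two days, even as a single-stranded vector. Seven days is at least threefold too long, and the work should end within four days of plating.

She should stop trimming and order single-stranded AAV-DJ encoding a CBh-driven plus-tip peptide fused to eGFP. Cells go onto collagen IV-coated glass in DMEM, 10% FBS and 10 ng/mL CSF-1. Multiplying 100,000 cells by 5 × 10^4 genomes each and dividing by a titer of 10^12 per mL gives 5 µL per dish. Drug treatment and filming move to two days after transduction. The modest, uniform signal needs no boosting.

Because other groups have had mixed success, she should first test one-third, full and triple doses, count fluorescent cells, and adopt the lowest giving trackable comets. Inflammatory markers should stay at baseline, but she should verify Nos2, Ptgs2 and Il1b against untreated and LPS controls. The custom capsid remains her fallback.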